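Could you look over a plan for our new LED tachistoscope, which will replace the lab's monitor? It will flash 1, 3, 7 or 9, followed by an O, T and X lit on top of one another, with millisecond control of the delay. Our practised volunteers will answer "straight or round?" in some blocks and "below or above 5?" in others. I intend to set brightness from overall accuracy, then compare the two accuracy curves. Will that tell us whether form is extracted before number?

Not by itself, however precise the timing. With this mask, 1 and 7 draw more errors than 3 and 9, and shape, which groups that pair, typically beats magnitude, which splits it. Expect this on your device too. Answering "straight" after seeing nothing is the likely reason, though shape may also need less information.

Add a present/absent task with half its trials blank. Run all three tasks at seven onset delays from about 8 to 100 ms, with roughly 100 trials per task per delay.

Fit each volunteer's hits and false alarms using accuracy = s + (1−s)g, where s = 1−exp(−(delay/α)^β) is the chance of seeing the item. Give each digit one α shared across tasks, give blanks their own, and use a single β. One guessing rate per task sets g, the chance of guessing that item's correct answer.

Refit with one α per task replacing the digit values. If the digit model's AICc is over 10 lower, report that the gap need not reflect earlier processing of form. Otherwise, report it as unexplained.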